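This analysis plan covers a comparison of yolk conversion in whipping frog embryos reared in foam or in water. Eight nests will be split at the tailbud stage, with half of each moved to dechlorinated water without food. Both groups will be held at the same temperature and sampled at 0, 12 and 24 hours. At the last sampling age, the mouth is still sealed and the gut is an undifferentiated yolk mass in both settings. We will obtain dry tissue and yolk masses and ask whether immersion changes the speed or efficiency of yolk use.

Comparisons of this kind can mislead when the animals in water are able to swallow. Microbes and debris then offer them a source of mass that siblings in the nest lack, even though nobody adds food. Here the mouth stays sealed and the gut is nonfunctional through the final sample. Neither group can feed, so we will use the ordinary yolk budget over the whole experiment.

1. At each sampling time, we will take equal numbers of embryos from each nest and treatment and remove adhering foam, jelly and membranes. The samples taken at the split will provide each nest's starting values.

2. We will dissect yolk from the remaining tissue, dry both fractions to constant mass and weigh them. Embryos will be pooled within a nest, treatment and age if single specimens are too light for the balance. All masses will be expressed per embryo.

3. Tissue gain will be the later tissue mass minus its starting value. Yolk loss will be the starting yolk mass minus its later value.

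4. For each nest and treatment, we will divide yolk loss by elapsed time to obtain the rate of use, and tissue gain by yolk loss to obtain efficiency. The full 24 hours will be the primary interval, because ratios based on very small mass changes are noisy. The 12-hour samples will describe the time course.

5. We will subtract the foam value from the water value within each nest and report the mean difference, with a 95% confidence interval, for both measures. The nest is the unit of replication.

Greater yolk loss per hour at similar efficiency will be read as faster use of reserves. More tissue per unit of yolk lost will be read as more efficient conversion. All sampling ages will be retained, and the conclusions will apply to the early stages covered by the experiment.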